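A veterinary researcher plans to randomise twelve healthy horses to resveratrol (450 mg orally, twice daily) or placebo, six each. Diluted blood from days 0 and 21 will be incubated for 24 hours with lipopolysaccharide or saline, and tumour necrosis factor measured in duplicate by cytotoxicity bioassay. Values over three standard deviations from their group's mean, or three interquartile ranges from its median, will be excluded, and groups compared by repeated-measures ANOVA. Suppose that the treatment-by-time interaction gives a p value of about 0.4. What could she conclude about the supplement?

With six horses per group, it is worth checking whether the exclusion rules could decide the result. The standard deviation rule cannot remove anything when applied to six values, because none can lie more than about 2.04 standard deviations from their own mean. The interquartile rule can be triggered, particularly with skewed cytokine data, and a missing value could drop a whole horse from the ANOVA. However, trimming an extreme value usually reduces the error variance, and p = 0.4 corresponds to a t statistic of about 0.9, against roughly 2.2 needed for significance. Exclusion is unlikely to have hidden a consistent effect. She should report any exclusions and show the analysis with all horses included, preferably on a log scale.

Precision is the more important limit. This design has good power only for a difference of roughly 1.8 standard deviations of the horses' changes from baseline. Stimulated tumour necrosis factor and its bioassay are both variable, so a moderate reduction could easily be missed.

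She could conclude that the trial found no evidence that 450 mg of resveratrol twice daily for three weeks changes lipopolysaccharide-induced tumour necrosis factor activity in blood from healthy horses. She should give the between-group difference in change with its 95% confidence interval, which will extend roughly 1.3 standard deviations either side and show which effects remain possible. The result gives no support to an anti-inflammatory claim on this measure, but it does not establish that the supplement is inactive or address horses with inflammatory disease.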